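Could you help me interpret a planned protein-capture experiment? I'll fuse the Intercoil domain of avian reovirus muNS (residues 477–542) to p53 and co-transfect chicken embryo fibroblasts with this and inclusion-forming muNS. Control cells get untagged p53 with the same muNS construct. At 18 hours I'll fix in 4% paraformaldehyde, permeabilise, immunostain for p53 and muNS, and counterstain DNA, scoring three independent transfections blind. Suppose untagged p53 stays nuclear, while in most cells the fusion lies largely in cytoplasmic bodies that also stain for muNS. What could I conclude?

The tag deserves a look first, because it could make p53 clump or hinder its import without any scaffold. Your muNS antibody might also recognise Intercoil, so clumps of the fusion could stain in both channels. To explain your result, though, this short tag would have to keep most p53 out of the nucleus and produce bodies resembling real inclusions. That is unlikely, since Intercoil is only part of the region needed to build inclusions and p53 retains its import signals. Its affinity for the muNS inclusions already present is a much simpler explanation.

Fixation and permeabilisation can extract soluble protein and exaggerate puncta, but paraformaldehyde should preserve nuclear p53, as your identically handled control shows. That control also argues against the p53 antibody or secondaries simply sticking to inclusions.

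You could reasonably conclude that Intercoil recruits p53 into cytoplasmic muNS inclusions, efficiently enough to override its normal nuclear localisation. A well expressing the fusion without muNS would confirm scaffold dependence, and I would expect nuclear staining there. The images would not yet show that captured p53 is functional, which you could test by recruiting a known partner such as SV40 large T antigen.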